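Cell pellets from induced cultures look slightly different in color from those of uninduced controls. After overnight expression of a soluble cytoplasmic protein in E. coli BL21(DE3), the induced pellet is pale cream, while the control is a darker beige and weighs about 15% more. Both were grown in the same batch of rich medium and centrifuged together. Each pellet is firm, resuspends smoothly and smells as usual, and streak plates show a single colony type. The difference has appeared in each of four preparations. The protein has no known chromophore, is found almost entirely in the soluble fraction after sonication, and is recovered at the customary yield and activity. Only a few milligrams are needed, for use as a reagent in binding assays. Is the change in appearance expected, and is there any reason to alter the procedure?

Yes, this is expected, and I would leave the procedure as it is. Induced BL21(DE3) pellets often differ a little in shade from uninduced ones, and a 15% lower wet weight is a modest cost for overnight expression.

T7 expression diverts much of the cell's resources into one protein, so induced cultures usually finish at a lower density. The color probably reflects the same change in physiology. The beige of E. coli comes partly from cytochromes, flavins and retained medium, and their proportions shift with growth and oxygen supply. Differences in cell size and packing also affect how light a pellet looks. Very white pellets sometimes indicate inclusion bodies, but you have already shown that your protein is soluble.

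Your other observations are reassuring. Phage infection or substantial lysis would tend to give a small, slimy or stringy pellet, whereas yours are firm and resuspend smoothly. A single colony type argues against contamination. Most importantly, the difference has appeared in all four preparations while yield and activity have stayed normal. Since you need only a few milligrams, there is nothing to gain from adjusting the inducer, temperature or harvest time to recover that biomass, and no extra testing is called for.

Note the pale color and typical pellet weight in the protocol so that the next person knows what to expect. For the binding assays, it is worth freezing the purified protein in single-use aliquots at minus 80 °C, provided it tolerates freezing, so that a whole series can be run from one batch.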